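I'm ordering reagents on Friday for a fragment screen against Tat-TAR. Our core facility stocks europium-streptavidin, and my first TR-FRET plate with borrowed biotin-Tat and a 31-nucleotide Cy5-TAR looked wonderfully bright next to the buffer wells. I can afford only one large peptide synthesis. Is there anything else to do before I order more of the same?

Spend a little on controls first. Streptavidin can make Tat-TAR wells glow through nonspecific association, which would conceal weak fragments, and biotinylating the RNA instead is no dependable cure.

Keep your short hairpin, since longer TAR adds off-site signal. Buy small amounts of N-terminal FLAG-Tat and europium anti-FLAG, plus bulge-deleted RNA and arginine-substituted peptide, each labeled and unlabeled. For FLAG, mix 50 nM of each partner, wait 30 minutes, add 2.5 nM antibody and read half an hour later.

Compare the 665/615 emission ratios in both formats. Either labeled mutant should send the ratio toward that of wells lacking peptide. A tenfold excess of unlabeled wild type should erase over half the signal, while unlabeled mutants should spare it.

Place the large order for whichever peptide passes. I expect that to be FLAG, despite its lower counts, although the evidence is narrow and your buffer could behave differently. Before screening, check that Z′ exceeds 0.5 using competitor wells as the low control.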